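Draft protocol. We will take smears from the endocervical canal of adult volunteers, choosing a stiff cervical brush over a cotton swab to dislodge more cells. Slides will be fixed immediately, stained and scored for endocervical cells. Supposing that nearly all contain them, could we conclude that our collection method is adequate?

Comments. Air-drying artefact is the usual worry, but immediate fixation deals with that.

The tool is being chosen for its scraping power, which can mislead when it fits the site badly or fails to carry and surrender its load. On healthy cat conjunctiva, a soft flocked swab recovers about five times more DNA than this kind of brush, probably for such reasons. Here, however, the brush enters the canal it was shaped for, where its advantage over cotton for collecting endocervical cells is well established. That result would support your method, so proceed as usual.

1. Insert the brush and rotate it as the manufacturer directs.
2. Roll it onto the slide and fix at once.
3. Report the proportion of slides containing endocervical cells.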